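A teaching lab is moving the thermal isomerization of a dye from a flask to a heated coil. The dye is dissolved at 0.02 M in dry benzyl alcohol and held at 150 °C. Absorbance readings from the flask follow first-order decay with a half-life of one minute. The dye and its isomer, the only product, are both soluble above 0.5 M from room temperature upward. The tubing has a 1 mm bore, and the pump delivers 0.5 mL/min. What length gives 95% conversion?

The calculation depends on what travels through the tube. When a hot organic mixture precipitates oxide particles, as in ceria synthesis, it can block the channel. Feeding water alongside and letting it boil can then help, apparently because steam propels the droplets. Here everything stays far below its solubility limit, so there is no solid to deposit. Ordinary single-phase flow is right, and boiling water would only spoil control of the reaction time.

Absorbance tracks the unreacted fraction, which falls as exp(−kt). The half-life gives k = ln 2 / (1 min) = 0.693 per minute. Reaching conversion X therefore takes t = −ln(1 − X)/k, or 4.3 minutes for X = 0.95.

Benzyl alcohol boils near 205 °C, so the stream remains liquid. Its mean residence time is the tube volume divided by flow, t = πr²L/Q. Rearranging gives L = Qt/(πr²). This tubing holds 0.785 mL per metre, so L = 0.5 × 4.3 / 0.785, or about 2.7 m.

Immerse a little over 3 m to allow for warming, thermal expansion and the spread of transit times. Pump the solution directly, and confirm conversion from the outlet absorbance.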